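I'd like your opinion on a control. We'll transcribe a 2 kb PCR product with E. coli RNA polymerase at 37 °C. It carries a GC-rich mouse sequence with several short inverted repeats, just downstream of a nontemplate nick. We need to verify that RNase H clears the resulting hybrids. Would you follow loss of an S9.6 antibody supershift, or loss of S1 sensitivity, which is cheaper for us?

One assay detects the thing being removed, while the other depends on its surroundings returning to normal. An indirect test of that sort fails if a displaced partner has acquired a stable alternative, because the disturbance then survives its cause.

Your nontemplate strand has a free end, and its inverted repeats offer it such an alternative. S1 sensitivity might persist or grow after complete RNA digestion, and you would wrongly blame the RNase H.

On nicked plasmids transcribed by phage polymerase, the displaced strand often peels off and self-pairs, apparently as hairpins. Removing the RNA exposes a template gap and increases S1 cleavage. For your polymerase and sequence this is only a suspicion, but it is enough to favour the supershift, which reports the hybrid itself.

Before substituting S1, predict the folding of the first 200 nucleotides beyond the nick. Then compare nicked and unnicked DNA, with and without transcription, using each enzyme alone and both together. Keep S1 low enough to spare a bare nick. If gaps form, the nicked, transcribed double digest should show a distinct fragment ending at the nick and a downstream smear, in which case you should stay with the antibody.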